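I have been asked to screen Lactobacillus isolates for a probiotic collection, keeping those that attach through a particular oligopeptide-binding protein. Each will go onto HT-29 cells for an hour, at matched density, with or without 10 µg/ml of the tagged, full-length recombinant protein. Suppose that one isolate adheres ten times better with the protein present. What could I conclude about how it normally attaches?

I would be inferring a natural connection from the effect of adding a complete connector. Anything supplied from outside that can seize both partners may couple them, whether or not they ordinarily meet that way.

The recombinant protein could bind HT-29 cells through one region and this isolate through another. Keeping the isolate as a user of the protein would be unjustified, since its surface might merely accept the added copies. Discarding it because competition failed would be just as unsound, since the extra tethering could swamp real inhibition. The rise alone would not classify it.

A tenfold increase is well within what a full-length adhesin can produce by reattaching to bacteria, so the screen needs a competitor that cannot do this. I'll express the substrate-binding domain without the N-terminal region, then check by flow cytometry that it binds HT-29 cells and gives only antibody-background signal on each isolate. I'll run fragment, full-length protein and an irrelevant protein together, starting at 0.1–10 µg/ml. Inhibition by the fragment would show that an isolate uses sites this protein recognises, although paralogs might share them. Those are the isolates I'll shortlist for deletion and complementation where feasible.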